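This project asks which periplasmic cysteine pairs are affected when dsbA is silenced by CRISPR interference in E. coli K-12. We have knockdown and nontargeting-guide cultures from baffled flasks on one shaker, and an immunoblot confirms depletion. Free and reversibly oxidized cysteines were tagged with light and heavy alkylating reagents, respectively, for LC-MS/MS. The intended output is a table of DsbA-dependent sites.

The flask samples will serve as the aerobic arm, and no site will be called independent on their evidence alone. In air, some substrates acquire disulfides without DsbA quickly enough to look normal at steady state. Neither a shared shaker nor a more precise instrument removes that effect.

We will therefore add an oxygen-limited arm. Both strains, with silencing already established, will be inoculated thinly into completely filled, sealed 15 mL screw-cap tubes, alongside fresh aerated cultures. Growth will be followed in spare tubes. At OD600 0.4, or before growth levels off, we will open each harvest tube and immediately mix 1.8 mL with 200 µL of ice-cold 100% (w/v) TCA.

For each peptide, the oxidized fraction is heavy / (heavy + light). We will divide control by knockdown within each oxygen condition and shortlist reproducible ratios of 1.5 or more.

Support for the oxygen effect is limited, so we will check that OmpA loses more oxidation in sealed knockdown cultures. Hits confined to that arm will be reported as dependent under oxygen limitation.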